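Why would an assay miss something that is really there? Today's reading offered two cases. Caterpillar oral secretions provoke rice leaves to make hydrogen peroxide, but they also dim the light-producing reaction used to detect it. The very treatment under study can conceal the response.

In the other, proteins reveal that they bind cadmium by taking it from a dye, changing the color. But they also catch the freed dye and push its color back. Each time, the material being tested tampers with the reporter.

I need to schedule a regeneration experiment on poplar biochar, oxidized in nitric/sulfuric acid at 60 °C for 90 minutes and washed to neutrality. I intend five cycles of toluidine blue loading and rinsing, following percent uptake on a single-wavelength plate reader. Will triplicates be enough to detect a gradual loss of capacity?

My test material also touches the liquid that I read, and if it alters the reporter, every replicate will share the error. Leached fragments would stand in for the secretions or proteins, with residual dye as the hidden signal. Uptake would probably read high. If leaching fades with reuse, I might even mistake a shrinking artifact for declining capacity.

Replication therefore has to wait for a day at the scanning spectrophotometer. Such harshly oxidized char can, however well washed, release matter that seems to bind dye and red-shifts it by some 35 nm. Char-only wells can't correct that. For fresh and reused char, I'll scan test supernatants, subtract matching dye-free leachates, and compare peak position and shape with dye alone. If they agree, I'll choose replicate numbers from the scatter. If not, I'll give no percentages until I've validated another method, such as chromatography with spike recovery.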